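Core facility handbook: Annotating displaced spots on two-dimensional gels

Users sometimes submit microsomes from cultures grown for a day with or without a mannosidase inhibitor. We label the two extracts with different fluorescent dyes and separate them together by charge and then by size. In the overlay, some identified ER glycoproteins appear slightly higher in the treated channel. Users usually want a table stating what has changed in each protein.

1. Enter each spot initially as "slower migration, glycan or polypeptide processing possible." Displacement alone cannot identify the change. One to four extra mannoses on each of five glycans weigh 0.8–3.2 kDa, while an uncut signal sequence weighs roughly 2–4 kDa.

2. Flag proteins with slow or incomplete signal cleavage. EDEM1 is one, and after long kifunensine treatment it can migrate behind its control even when stripped of N-glycans. Delayed cleavage is a reasonable but untested explanation. The evidence concerns overexpressed protein at a high dose, so endogenous spots may behave differently. Where cleavage is efficient, mannose remains the likeliest cause.

3. Remove the glycans before assigning any cause, because this step decides the annotation. Denature reserved material from both conditions and prepare a PNGase F digest and a mock digest of each. Blot all four from a single one-dimensional gel, with the digests next to each other. Use an antibody against the mature chain so that both forms are detected.

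4. Verify that longer digestion causes no further movement, since leftover glycans could preserve a gap.

5. Measure the difference between conditions before and after digestion. If it vanishes, enter "N-glycan change." If it survives, enter "not explained by mannose alone." The amount by which it shrinks approximates the glycan share, as both changes can occur together.

6. For surviving shifts, hold intact microsomes on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge through a sucrose cushion. Released calreticulin and pelleted calnexin show that the separation worked. A retained signal anchor should increase the target's pelleted fraction after treatment.

7. Extract another aliquot with 1% Triton X-100. Poor solubility warns that the pellet may contain aggregates.

8. List signal retention as a hypothesis until N-terminal mass spectrometry or another direct test confirms it.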